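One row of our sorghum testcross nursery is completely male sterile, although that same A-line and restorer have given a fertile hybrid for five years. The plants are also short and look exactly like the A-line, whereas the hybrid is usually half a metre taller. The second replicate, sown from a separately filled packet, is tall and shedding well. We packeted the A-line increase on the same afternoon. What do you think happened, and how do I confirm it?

That packet was almost certainly filled with A-line seed. Failed restoration would leave the plants at hybrid height, whereas yours have lost both height and fertility, and the other replicate shows that the cross still works.

1. Check the packet, any remnant seed and the filling order. Seed appearance won't help much, because hybrid and A-line seed are both borne on A-line plants.
2. Walk any planting of the A-line packeted that afternoon. A tall, shedding row there would reveal a straight swap. Remove it promptly, because its pollen carries restorer genes and could contaminate the increase.
3. For proof, test five or six plants with two or three nuclear markers that distinguish the parents, alongside the A-line, restorer and good hybrid. A-line plants will have only the female's alleles, while hybrids will be heterozygous. A cytoplasm marker won't separate them.
4. Without markers, sow remnant seed beside the A-line and the source hybrid lot, then compare height and seed set under bags. This also checks the source bag.

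Record the row as a suspected packeting error and treat it as a missing plot, so it doesn't count against the restorer. If a hybrid row has already shed in the increase, keep only heads that were protected by bags. Next time, packet A-lines and hybrids in separate sessions.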